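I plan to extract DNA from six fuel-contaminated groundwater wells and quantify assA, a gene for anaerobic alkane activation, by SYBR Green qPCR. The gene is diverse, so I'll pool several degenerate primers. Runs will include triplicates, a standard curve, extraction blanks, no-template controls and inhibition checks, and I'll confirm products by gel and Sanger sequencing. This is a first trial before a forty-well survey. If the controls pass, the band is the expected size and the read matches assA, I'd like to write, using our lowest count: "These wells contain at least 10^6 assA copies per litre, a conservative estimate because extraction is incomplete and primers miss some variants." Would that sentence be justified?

For “at least” to hold, nothing can be pushing the count up by more than those losses pull it down. Incomplete extraction and missed variants do pull it down, so let's look in the other direction.

SYBR Green reports any double-stranded DNA, and the standard curve converts all of that fluorescence into assA copies. Clean extraction blanks deal with contamination, and clean no-template controls argue against primer dimers. But neither contains groundwater DNA, and a pool of degenerate primers has many opportunities to misprime across a whole community's genomes. Triplicates would repeat that error, and inhibition checks aren't designed to catch it.

Do the gel and sequence close the gap? They show that assA was amplified and probably dominates that band. However, many different off-target products can add up to a lot of DNA while appearing only as a faint smear, or as background under a readable Sanger trace. If you cut out the band, the rest is never sequenced. Both checks also describe the endpoint, rather than the share of fluorescence that was assA at the threshold cycle.

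Then there's the calibration. The standard may match only a small fraction of your primer pool, so environmental variants could amplify better than it does, as well as worse. A straight standard curve wouldn't reveal that.

So you have possible errors in both directions, with none of their sizes measured. A count orders of magnitude above 10^6 would offer some margin, but using the lowest count itself as the floor leaves none.

The sentence wouldn't be justified. I'd write, “assA was detected, with SYBR qPCR estimates of 10^6 standard-equivalent copies per litre or higher, which may overstate or understate true abundance.” Before the forty wells, deep-sequence the whole, unexcised products from these six to estimate how much of the amplified DNA is really assA.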